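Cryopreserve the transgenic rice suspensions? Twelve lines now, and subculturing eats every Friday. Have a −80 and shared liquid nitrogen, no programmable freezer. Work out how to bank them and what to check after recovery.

Yes, I'll bank them using a passive freezing container, piloting two lines first.

- I'll preculture cells from three days after subculture in medium with 0.4 M sorbitol for one to two days.
- They then get an hour on ice in 0.5 M DMSO, 0.5 M glycerol and 1 M sucrose. I'll cool ten vials per line at roughly 1 °C/min in the −80 for two hours, then store in liquid nitrogen.
- I'll thaw quickly at 40 °C and plate densely on filter paper over solid medium in darkness, moving the filter next day and delaying selection until regrowth.

After recovery I'll check FDA viability, growth rate, sterility, transgene identity, expression and phenotype. Each line stays on monthly callus plates until a test vial regenerates a suspension. For stubborn lines, I'll try PVS2 vitrification.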